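**Do not rely on NK1.1 to sort IFNγ-biased γδ T cells from FVB/n mice**

NK1.1 staining on mouse γδ T cells depends on strain. In C57BL/6J lung and lymph nodes, it is higher on CD27⁺ cells, the conventionally IFNγ-biased subset. In FVB/n, it is higher on CD27⁻, IL-17-biased cells, notably lung Vγ6⁺ cells. An NK1.1⁺ sort from FVB/n lung would therefore probably spend a scarce sample enriching the wrong subset.

Check your markers first, then try CD27 as the replacement.

1. Pool enough tissue for a pilot. Expect about 5,000 sorted γδ T cells per lung, with CD27⁺ cells in the minority.
2. Include NK1.1 (clone PK136) and CD27 (clone LG.3A10) in your panel. For CD27 analysis, PE/Dazzle594 at 1:400 or BV510 at 1:200 is workable. Use a live CD3⁺ TCRδ⁺ gate and fluorescence-minus-one controls.
3. Stimulate cells for three hours with PMA, ionomycin and brefeldin A, then stain the same sample for both markers, IFNγ and IL-17A. Include C57BL/6J controls, plus unstimulated cells to reveal background and marker shifts. If C57BL/6J looks reversed, check staining and gating first. Keep a marker only if its positive cells include proportionally more IFNγ producers and fewer IL-17A producers than total γδ T cells. Otherwise, drop it. This shows which marker enriches the cells you want, but not why the strains differ.
4. If NK1.1 fails and CD27 passes, try sorting CD27⁺ cells regardless of NK1.1. The purity and recovery of this sort are not established in FVB/n, and it may miss some producers, because Cd27-low cells also carry Ifng transcripts.
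5. Do not substitute NKG2D, which is higher on CD27⁻ cells in both strains.

The reversal applies to PK136 staining of lung and lymph nodes from young adult females in one backcrossed FVB/n colony. Mammary tumors in this colony leave NK1.1 unchanged on lung Vγ4⁺ and Vγ6⁺ cells. Whether the reversal extends to other strains, other colonies, males, other tissues or infection is not established. Its molecular basis is unknown. The strains may express the same receptor on different cells, or the antibody may bind a related receptor in FVB/n. The sorting advice is the same either way.

NK1.1 remains a reasonable enrichment marker in C57BL/6J, and CD27 negativity still enriches IL-17-biased cells in FVB/n lung. If you do not need live cells, identify IFNγ producers directly by intracellular staining in either strain. If you need them alive from FVB/n, run the pilot and sort on CD27 without an NK1.1 gate once cytokine staining confirms enrichment.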